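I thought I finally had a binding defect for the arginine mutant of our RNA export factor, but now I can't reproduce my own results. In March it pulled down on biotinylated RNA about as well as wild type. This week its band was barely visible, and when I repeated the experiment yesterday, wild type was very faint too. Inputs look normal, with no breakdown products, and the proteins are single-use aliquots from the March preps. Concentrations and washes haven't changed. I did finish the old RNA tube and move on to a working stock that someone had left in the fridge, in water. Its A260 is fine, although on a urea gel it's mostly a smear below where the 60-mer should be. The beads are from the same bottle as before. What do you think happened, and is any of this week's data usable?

Your RNA has almost certainly degraded. A smear below the 60-mer means that many biotinylated molecules have lost the binding site, although they still occupy the streptavidin. A260 won't reveal this because fragments absorb just as well. Continued decay could explain why the mutant faded first and wild type followed.

I wouldn't use any of this week's data to compare the proteins. The mutant might be more sensitive to scarce intact RNA, but that is only a lead.

Get fresh RNA, confirm a single band on a urea gel, and freeze single-use aliquots at −80 °C in RNase-free 10 mM Tris, pH 7, with 0.1 mM EDTA. Then test both proteins on fresh RNA, the fridge stock and bare beads, side by side. Recovery of wild type on fresh RNA settles it. If it stays faint, incubate RNA with each buffer and protein and run another gel to look for RNase. If those are clean, check that the beads deplete RNA from the loading solution.

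March's result doesn't exclude a defect either, since a saturated pull-down can hide a large affinity difference. Once the assay works, titrate both proteins in threefold steps down from your usual concentration, using less RNA and a western if needed. For a Kd, use fluorescence anisotropy or a gel shift.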